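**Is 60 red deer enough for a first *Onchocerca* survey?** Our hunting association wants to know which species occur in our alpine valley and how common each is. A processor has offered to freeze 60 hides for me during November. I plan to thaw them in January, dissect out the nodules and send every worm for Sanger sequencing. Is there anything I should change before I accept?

**Best answer:** Ask to be there in November, because access to the carcasses matters more than the number of deer. *O. jakutensis* nodules cling to the skin, whereas *O. flexuosa* nodules sit mainly in the back-muscle fascia and are left on the meat. Your freezer could hold just one species even if many deer carried both, and sequencing would never reveal the loss.

1. Choose animals without regard to lumps, for example by taking every deer on agreed days.
2. Tag each hide and carcass as a pair, and inspect them before trimming.
3. Go over the inside of the hide, concentrating on the lower back and thighs. Then work along the carcass fascia from the shoulder blades to the sacrum, and down the thighs.
4. Label every nodule with animal, surface and body region. Enter any surface you missed as "unexamined".
5. Since you want a full species list, cut skin pieces of about 8 by 10 cm from the carpal joints and sternum. These can hold free worms such as *O. skrjabini*. Methylene blue shows them, although subtilisin digestion of shaved skin is more dependable.
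6. Combine morphology with nd5 or cox1 sequences. Do not name worms by position, as *O. jakutensis* can also lie free over the sternum. Be aware that *O. garmsi* may have no database reference.
7. Make a table of species against surface. Evidence for the split is thin, and this shows how well it holds with your processor's technique.
8. Calculate each prevalence using only deer examined in the right tissue. For a species you never find, the upper 95% limit is roughly 3/(n × s), where n counts those deer and s is the chance of detecting an infection.

If hides are all you can get, report the confirmed *O. jakutensis* proportion. State that *O. flexuosa* was poorly sampled and may be common, give it no limit, and leave dominance open until carcasses have been inspected.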